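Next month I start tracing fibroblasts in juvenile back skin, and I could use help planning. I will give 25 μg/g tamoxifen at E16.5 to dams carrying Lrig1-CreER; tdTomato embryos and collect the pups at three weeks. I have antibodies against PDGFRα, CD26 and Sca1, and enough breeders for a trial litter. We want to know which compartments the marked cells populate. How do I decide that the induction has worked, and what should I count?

The natural first move is to adjust tamoxifen until only upper-lineage structures glow. That risks selecting a sparse trace, dominated by arrector pili and dermal papilla, and mistaking it for the whole territory. A successful, efficient trace also includes papillary cells, heavy sheath labelling, reticular fibroblasts and infrequent Sca1+ cells between adipocytes.

Use the trial litter to measure recombination, as the dose will not tell you its efficiency. Raise an uninduced litter too, and let that decide whether the line leaks. Red reticular cells are no reason to drop a pup.

Next, image from epidermis through fat. Within each fibroblast compartment, count PDGFRα+ cells and report the fraction that are red for each pup. Give sheaths and mature adipocytes their own tallies. Set boundaries anatomically, because CD26 shifts from papillary cells in newborns to most reticular cells in adults.

Treat the reticular fraction as unknown at three weeks, since the evidence is limited and largely from adults. Deep label could reflect weak Lrig1 expression at induction or later mixing, so avoid calling it migration. If you must distinguish the lineages, trace Dlk1-CreER at E16.5 in parallel.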